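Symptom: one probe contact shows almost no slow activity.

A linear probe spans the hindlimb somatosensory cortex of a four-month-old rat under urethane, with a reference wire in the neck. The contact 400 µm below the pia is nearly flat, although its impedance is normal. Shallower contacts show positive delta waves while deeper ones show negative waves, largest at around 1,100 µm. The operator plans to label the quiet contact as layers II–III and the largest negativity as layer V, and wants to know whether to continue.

Continue with those labels, because this is the expected profile. Standard depth landmarks become misleading in juveniles: at days 14–16, immature middle-layer currents leave a layer VI generator dominant, and the reversal lies around 750–900 µm, in layers IV–V. This rat is four months old. Its middle-layer sinks are mature, and the area and anaesthetic are those to which the adult landmarks apply. An abrupt reversal near 400 µm and a maximum negativity in layer V are just what it should show.

The quiet contact lies where the positive field above gives way to the negative field below. Its normal impedance and the opposite signs of its neighbours both support that reading. Complete the recording in the ordinary way.

1. Leave the probe and neck reference where they are, and confirm the recorded position of the pia.
2. Filter a stable stretch of data at 0.5–3 Hz and calculate the mean squared voltage for each contact.
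3. Check that the power trough falls near 400 µm and that simultaneous waves are opposite in sign on either side.
4. Label the reversal as layers II–III and the largest negativity as layer V. Keep the quiet channel in the dataset, since its low amplitude is a real measurement.
5. If you are pooling rats, report the median reversal depth and its spread.
6. If the protocol includes histology, mark the track and divide depths measured in sections by the linear shrinkage factor, √(area after processing / area before).

Current source density is needed only if the profile becomes ambiguous. It is proportional to −[V(z+h) − 2V(z) + V(z−h)]/h², with depth z and contact spacing h, and should show broad sinks across layers III–V.

There is no reason here to replace the probe, advance it further or run a separate age calibration.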